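Six hours after moving to a new dish, healthy MC3T3-E1 bone precursor cells display a clear stress signal without receiving any drug. The signal accompanies their spreading, possibly through membrane tension, and can obscure the effect of a treatment given that day.

Attempts at preservation can also mislead. Ribosome-stalling drugs are used to hold protein partners in place for imaging, but harsh treatment can lower the association signal, probably because cells respond by halting the start of translation. In each case, the sample records its own preparation. Please consider this when booking our microscopes.

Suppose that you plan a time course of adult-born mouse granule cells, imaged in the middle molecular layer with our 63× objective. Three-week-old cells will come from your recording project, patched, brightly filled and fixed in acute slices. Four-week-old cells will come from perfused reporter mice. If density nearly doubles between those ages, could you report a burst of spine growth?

The earlier time point alone involves work on living tissue. Slicing is the counterpart of replating, and filling, like stalling ribosomes, is an aid to observation that may disturb its target. If newly formed spines retract, the first point will be too low and growth will be exaggerated.

That mechanism is unproven and the evidence limited, but filled three-week-old granule cells can show about 45% lower density than perfused ones. This alone could produce a near doubling. Brightness offers no protection, and the spine gains of sliced CA1 should not be extended to these cells. Treatment ratios within a preparation appear fairly portable, but your ratio would span two preparations, and the loss may differ with age. Before claiming a burst, bring us perfusion-fixed tissue at both ages, with the same marker at comparable brightness, and plot the filled cells separately.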